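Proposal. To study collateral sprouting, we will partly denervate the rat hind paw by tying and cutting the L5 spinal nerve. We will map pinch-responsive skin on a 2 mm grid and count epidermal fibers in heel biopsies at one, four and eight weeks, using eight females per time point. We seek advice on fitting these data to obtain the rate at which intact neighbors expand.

Review. Before choosing a curve, notice that it would credit all recovery to the neighbors, on the strength of a cut made weeks earlier. Peripheral neurons that survive injury can extend new axons, so vacated territory may be refilled by its original supply.

Here that supply is L5, which can grow around a tight ligature, conduct from the sciatic nerve by two weeks and reach the paw by three to four. Your two later biopsies could include returning fibers, making collateral sprouting look faster than it is.

Please add a separate cohort for each time point, inject DiI into the paw just after transection, and look for labeled L5 ganglion neurons. In the mapped rats, examine the ventral side of the ligature microscopically for a strand, which is translucent at first. As the final procedure, record from centrally cut filaments across most of the L5 dorsal root while stimulating the sciatic nerve and probing the heel. Fit a sprouting rate only over times when L5 input to the skin is excluded, and describe the rest as combined reinnervation.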